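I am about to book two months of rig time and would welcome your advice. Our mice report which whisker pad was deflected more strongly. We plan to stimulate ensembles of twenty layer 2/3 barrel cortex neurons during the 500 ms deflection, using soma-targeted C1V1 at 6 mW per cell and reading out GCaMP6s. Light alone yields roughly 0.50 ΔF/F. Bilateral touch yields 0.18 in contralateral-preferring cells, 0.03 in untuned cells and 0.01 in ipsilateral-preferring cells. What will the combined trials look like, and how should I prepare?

Expect your well-driven contralateral cells to deliver their whole sum, and the other two classes to miss theirs by about 0.1 ΔF/F. It seems prudent to lower all three because touch engages inhibition, but the net suppression is selective, and you would underpredict the very cells that carry the stimulus.

Begin by verifying the classes on independent trials. The area under the ROC curve (AUC) between sides gives preference. A second AUC, between deflection and blank, gives responsiveness when rescaled as 2 × AUC − 1.

Next, take each class's mean light response, P, and touch response, S. Use P + S for the driven contralateral class, giving 0.68. Use P + S − 0.1 elsewhere, giving 0.43 for untuned and 0.41 for ipsilateral cells. Both lie below the light-only value, so such a dip need not mean a rig fault.

Spend your first sessions mixing light, touch, combined and blank trials. Call the combined response C, and work out the deficit D = P + S − C for every class and session. My starting figure has a small evidence base and may shift with P, so replace it with yours. Meanwhile, calculate statistical power with a standard deviation of 0.07–0.11 across target groups, for both D = 0.1 and something smaller, such as 0.05.

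Allow generous time for finding targets. Perhaps one cell in seven will prefer the contralateral side, and fewer will respond strongly to both inputs. Your ensembles will probably be mostly untuned however you select them, so separate the classes before averaging.

Finish with two plots. D should fall towards zero with increasing responsiveness. Across sessions, C − P should decline as the touch response of responsive, non-targeted neurons grows. Measure that network response on touch-only trials, since the light can cost those neighbours about a fifth of their sensory signal.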